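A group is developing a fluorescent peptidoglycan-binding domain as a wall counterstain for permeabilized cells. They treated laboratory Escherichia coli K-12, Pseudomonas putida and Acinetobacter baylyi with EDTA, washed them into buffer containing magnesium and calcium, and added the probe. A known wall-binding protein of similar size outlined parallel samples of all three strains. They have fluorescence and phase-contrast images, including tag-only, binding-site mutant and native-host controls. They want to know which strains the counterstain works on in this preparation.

The stain is intended for permeabilized cells, and its target lies beneath the outer membrane. That detail determines how the images should be read, as we can see by considering where the signal comes from.

As a rough model, write the fluorescence of a cell as F = B + kNAq. Here B is background, k is brightness per probe, N is the number of ligand sites remaining, A is the fraction accessible, and q is the fraction of accessible sites still occupied after washing.

EDTA can raise A by opening the outer membrane. It can also lower N if the ligand belongs to the lipopolysaccharide or S-layer that it disrupts. When the question is what a domain recognizes on native surfaces, a dark treated cell is therefore ambiguous, and every species needs an untreated comparison.

Here N counts sites on peptidoglycan, which EDTA does not extract. Cations were restored before staining, so chelation should not be lowering q. The similarly sized reference protein shows that A is adequate. Signal above background therefore answers the group's question, and the ordinary analysis can proceed.

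1. Confirm that the probe labels its native host and that the mutant does not, which establishes that both reagents behave as intended.
2. Select cells that retain their shape in phase contrast, since debris may also collect probe.
3. Estimate B for each strain from the tag-only sample at the same exposure, and subtract it from F.
4. Call a strain stained if it shows a wall outline above background that is absent with the mutant.
5. Report the remaining strains as having no detectable wall staining in this preparation.

The treated samples are sufficient. The resulting table should state that it describes permeabilized cells, which are the cells on which the counterstain will be used.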